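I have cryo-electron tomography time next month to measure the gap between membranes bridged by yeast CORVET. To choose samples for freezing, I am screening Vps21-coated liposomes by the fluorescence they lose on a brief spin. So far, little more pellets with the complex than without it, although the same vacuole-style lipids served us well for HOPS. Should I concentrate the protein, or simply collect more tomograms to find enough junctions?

Change the liposomes first. With tethering near background, many contacts you image could be chance encounters, and their spacing would say little about CORVET. Your HOPS mixture probably has 1–2 mol% PI3P. CORVET needs roughly 10, and success with HOPS says nothing about that requirement.

Remake them with 10% long-chain PI3P, lowering dilinoleoyl PC to 37.6%. Complete the mixture with 18% dilinoleoyl PE, 18% soy PI, 8% ergosterol, 4.4% dilinoleoyl PS, 2% dilinoleoyl PA, 1% diacylglycerol and 1% fluorescent PE, all by moles. Do not strip it down for imaging, since dilinoleoyl PC/PE alone fails despite high PI3P. Avoid palmitoyl-oleoyl substitutes too.

Repeat your screen using 100 nm liposomes with one GTP-loaded Vps21 per 1,000 lipids. Give 0.17 mM lipid and 100 nM complex 10 minutes at 27 °C, then spin at 2,500 × g for 5 minutes. When the fractional fluorescence loss clearly exceeds Rab-free and buffer-only values, freeze an unspun parallel sample.

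This PI3P level rests on sparse data and is not a physiological estimate. Rescreen if you change vesicle size for the grids.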